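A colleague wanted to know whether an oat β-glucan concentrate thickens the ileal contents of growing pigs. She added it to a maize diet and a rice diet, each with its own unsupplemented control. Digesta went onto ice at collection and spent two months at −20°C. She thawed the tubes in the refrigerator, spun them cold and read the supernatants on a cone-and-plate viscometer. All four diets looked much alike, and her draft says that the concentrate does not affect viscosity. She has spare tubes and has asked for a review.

Flat readings like these can arise in the freezer. Freezing probably aggregates β-glucan, and gentle thawing fails to redissolve it, so essentially its whole viscosity effect can disappear. Her care in keeping everything cold may have produced a false negative. She should rerun the spare tubes with a heating step.

1. Thaw and mix each sample, and set some whole digesta aside.
2. Centrifuge at 12,000 × g for 10 minutes and divide the supernatant in two.
3. Hold one portion at 80°C for 10 minutes in a sealed tube, then mix and cool it. Leave the other unheated. Do this for every control too, because heat alone can roughly double control viscosity.
4. Read both portions under identical conditions, such as 20°C and 129 s⁻¹. Choose a cone that allows for a rise of over a hundredfold.
5. Report both readings. Calculate the diet effect as heated supplemented viscosity minus heated control viscosity, separately for maize and rice, since the basal diet can greatly change the response. Use log-transformed values or a gamma model with a log link for the analysis.

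Three further checks are sensible, although they rest on an unproven mechanism. Spinning may discard aggregates, so she should first pilot heating whole digesta against heating supernatant, then keep to one order. Heating whole digesta may also extract polymer that never dissolved in the pig. Next, she can add lichenase to a heated, cooled aliquot, where a fall toward control viscosity would implicate β-glucan. Finally, at her next collection she can measure a few samples fresh and again after freezing, with and without heat, dividing each stored reading by the fresh one to estimate recovery.

Her revised draft should describe heated values as recoverable thickening capacity. Claims about viscosity inside the pig are best based on fresh, unheated digesta.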